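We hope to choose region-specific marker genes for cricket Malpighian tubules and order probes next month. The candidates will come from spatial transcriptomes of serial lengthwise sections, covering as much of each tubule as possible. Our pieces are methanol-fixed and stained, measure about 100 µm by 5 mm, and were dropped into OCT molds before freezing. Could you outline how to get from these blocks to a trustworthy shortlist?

Your pieces are fifty times longer than they are wide, so about 1° of hidden tilt eliminates nearly every full-length section, even in a perfectly aligned block. Missed stretches could then distort your marker rankings.

Before sequencing, plane a layer of OCT on the chuck, and hold the head angle and chuck orientation fixed thereafter. Remove a tubule's old medium while cold, settle it completely onto that layer, and freeze it promptly under chilled OCT. Rank genes from sections spanning both ends. Tubule RNA may respond differently from worm RNA, so test spares with and without remounting.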